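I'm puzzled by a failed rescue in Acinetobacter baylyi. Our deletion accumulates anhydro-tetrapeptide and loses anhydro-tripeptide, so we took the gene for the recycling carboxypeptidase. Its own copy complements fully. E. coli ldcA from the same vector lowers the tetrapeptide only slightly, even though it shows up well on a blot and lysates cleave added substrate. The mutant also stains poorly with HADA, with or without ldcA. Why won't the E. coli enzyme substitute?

My best bet is that your enzyme is a periplasmic L,D-transpeptidase, working on wall that cytoplasmic LdcA can't reach. These enzymes incorporate HADA and make tripeptide stems. Turnover fragments inherit the wall's composition, so losing one can mimic a recycling carboxypeptidase mutant, which should generally keep its staining and some tripeptide.

- Look for UDP-MurNAc-tetrapeptide in your extracts. It builds up when recycled tetrapeptide goes untrimmed, so its absence would favor a wall enzyme.
- Compare sacculi. Fewer tripeptides and 3-3 crosslinks would support a transpeptidase.
- Check for a signal peptide, membrane anchor and YkuD domain, then use osmotic shock with a cytoplasmic marker to locate the accumulated tetrapeptide.
- Delete the importer ampG in mutant and parent, and analyze cells and medium. A persisting tetrapeptide difference suggests action before import.
- Try exporting LdcA. It may lower the tetrapeptide without restoring HADA, although it handles intact wall poorly.

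If everything points to the cytoplasm, assay LdcA on the exact accumulating species, and raise expression if turnover is slow.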